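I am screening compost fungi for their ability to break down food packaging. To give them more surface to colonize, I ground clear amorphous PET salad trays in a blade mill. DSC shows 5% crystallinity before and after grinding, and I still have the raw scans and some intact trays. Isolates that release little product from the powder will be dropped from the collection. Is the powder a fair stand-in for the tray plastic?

Crystallinity alone cannot tell you. Grinding can convert mobile amorphous PET into rigid amorphous PET, which resists enzymes, so useful fungi could look inactive.

On calibrated first-heating scans of powder and tray, measure the gap between the extrapolated baselines at the glass-transition midpoint. Divide this gap in W/g by the heating rate in K/s to get ΔCp, which reflects only mobile material. Calculate mobile = ΔCp/(0.405 J/(g·K)) and rigid = 1 − 0.05 − mobile. If triplicates show a shift toward rigid beyond measurement uncertainty, grind fresh, liquid-nitrogen-frozen trays and recheck.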